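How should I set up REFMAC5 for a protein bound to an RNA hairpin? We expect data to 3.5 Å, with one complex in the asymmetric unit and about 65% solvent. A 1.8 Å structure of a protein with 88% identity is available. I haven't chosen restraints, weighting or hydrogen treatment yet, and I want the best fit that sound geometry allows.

With so few observations per atom, you will be tempted to accept anything that supplies knowledge without adding unknowns. But counting parameters tells you only about the freedom to overfit. It doesn't tell you whether the new terms will help the model predict withheld data.

Riding hydrogens are such a case. For single protein chains at worse than 3 Å, including them in REFMAC5 usually costs about half a point of R free. The cause is unknown, so I can only suspect that your complex will also fit a little worse with them.

Start with MAKE HYDROGEN NO and automatic X-ray weighting. Restrain the protein to its homologue with ProSMART for 40 cycles, without jelly-body restraints. Follow with a separate 20 cycles in which jelly-body restraints, at sigma 0.01, replace the homologue restraints.

To settle the question for your complex, repeat both stages with hydrogens, using the same starting model and free reflections. If the penalty carries over, that run should finish with the higher R free. Keep hydrogens only if it doesn't, or if they relieve enough clashes to justify the loss.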